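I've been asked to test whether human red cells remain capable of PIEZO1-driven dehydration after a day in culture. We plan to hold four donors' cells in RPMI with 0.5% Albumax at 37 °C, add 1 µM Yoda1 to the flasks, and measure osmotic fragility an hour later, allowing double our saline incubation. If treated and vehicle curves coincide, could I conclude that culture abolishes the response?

I'd be declaring an ability lost after one look, timed for other circumstances. Anything that merely slows a process can pass for abolition if observation ends soon enough. Some rats learning to press for nicotine show no preference for the drug lever in early training, yet develop one later, when doses cost more presses. Dropping them early undercounts the learners.

My one-hour reading would be that early cut, and I could end up reporting responsive cells as spoiled by culture.

So I couldn't conclude it. In RPMI/Albumax, 1 µM Yoda1 needs about 6 hours to produce detectable dehydration, against 30 minutes in saline with 2 mM calcium. The medium's lower calcium is probably responsible. Coinciding curves are what working cells give for the first 3 hours or so. I'll sample at 0.5, 3, 6 and 24 hours, with matched vehicle throughout. I'll also wash some cultured cells into the calcium saline and dose them for 30 minutes, as a positive control that should shift if the response is intact.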